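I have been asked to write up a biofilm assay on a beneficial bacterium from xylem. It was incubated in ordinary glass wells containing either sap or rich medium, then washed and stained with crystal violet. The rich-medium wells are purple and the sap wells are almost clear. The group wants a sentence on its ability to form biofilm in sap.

Stain accumulates where cells have both grown and held on through washing. Clear wells could therefore reflect hunger or an unsuitable surface, and glass lacks the cellulose of xylem.

Before writing anything, I will coat wells with carboxymethyl cellulose–dopamine conjugate (20 mg/mL, plus 20 µL of 1 M NaOH per mL) overnight at 37°C and rinse three times. I will then compare growth and stained area against bare wells, giving each condition sterile blanks. More coverage at similar growth would expose a false negative. Support for the coating is limited, so I need that check.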